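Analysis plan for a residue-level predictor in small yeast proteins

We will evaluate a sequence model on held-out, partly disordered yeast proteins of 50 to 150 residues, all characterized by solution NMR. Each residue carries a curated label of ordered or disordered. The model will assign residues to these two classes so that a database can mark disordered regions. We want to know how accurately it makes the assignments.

We will score the model directly against the disorder labels. A baseline of predicted coil > strand > helix is needed when correlation with NMR ensemble spread is presented as an advance in predicting graded flexibility, because several established predictors do not significantly surpass that ordering. Our endpoint is membership of two classes and involves no such claim, so standard classification measures answer the question.

The decision threshold will be fixed on separate validation proteins before the test set is opened. Test proteins and their close homologs will be excluded from training.

Treating disordered as the positive class, we will count true and false positives and negatives. From these we will report sensitivity, specificity, precision and the Matthews correlation coefficient. The primary measure will be balanced accuracy, the mean of sensitivity and specificity, because raw accuracy favors the more common class. Confidence intervals will come from resampling whole proteins, since neighboring residues are not independent.

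We will report these values as the model's performance in classifying order and disorder.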